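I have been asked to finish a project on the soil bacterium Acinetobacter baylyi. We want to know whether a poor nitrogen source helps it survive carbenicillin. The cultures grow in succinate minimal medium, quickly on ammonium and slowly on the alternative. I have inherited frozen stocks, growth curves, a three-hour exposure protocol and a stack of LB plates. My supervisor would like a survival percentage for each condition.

Most people would wash the cells, spread them on those plates and compare colonies. But that assumes survivors from both cultures grow equally well on LB. After β-lactam damage, cells that could recover in their own medium may die on rich agar. In ampicillin-treated E. coli, the shortfall can be around fiftyfold for fast growers and negligible for slow ones. If that happens here, I would credit nitrogen limitation with far too much protection. I don't know whether it carries over to my organism, so I have to measure it.

I'll use most probable number counts. Each washed sample goes back to its original volume in drug-free succinate medium with its own nitrogen source, then through eight tenfold series in that medium, out to sterile wells. Three series would leave about fivefold uncertainty either way. I'll limit evaporation, allow for lag plus about 28 doublings, and score once no new wells turn cloudy. An MPN calculator gives the concentrations, which I'll divide by matching pretreatment estimates.

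I'll plate those suspensions too. If the MPN-to-colony ratio differs between nitrogen sources, my comparison comes from the liquid counts.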